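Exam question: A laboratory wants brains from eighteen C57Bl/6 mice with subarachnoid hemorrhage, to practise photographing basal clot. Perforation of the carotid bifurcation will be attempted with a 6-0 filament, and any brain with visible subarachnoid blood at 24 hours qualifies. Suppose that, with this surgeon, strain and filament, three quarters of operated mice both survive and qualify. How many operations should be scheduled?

Model answer: Deaths need no separate allowance, because the stated fraction already includes them.

The plan names a destination for a stiff tip advanced unseen, and such a tip may breach a curving vessel sooner. Indeed, C57Bl/6 punctures usually appear in the proximal intracranial carotid, probably because it bends sharply there. Anyone collecting the tear must therefore begin at the carotid canal, or risk losing most specimens.

That loss arises only when success depends on capturing the hole. These brains qualify by visible blood, wherever it escaped. Many punctures may well be proximal, but any influence on bleeding or survival is already contained in the yield for this same procedure. The ordinary calculation stands: 18 divided by 0.75 gives 24 operations on average. Schedule those, with the customary small reserve for chance, and remove the brains normally.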